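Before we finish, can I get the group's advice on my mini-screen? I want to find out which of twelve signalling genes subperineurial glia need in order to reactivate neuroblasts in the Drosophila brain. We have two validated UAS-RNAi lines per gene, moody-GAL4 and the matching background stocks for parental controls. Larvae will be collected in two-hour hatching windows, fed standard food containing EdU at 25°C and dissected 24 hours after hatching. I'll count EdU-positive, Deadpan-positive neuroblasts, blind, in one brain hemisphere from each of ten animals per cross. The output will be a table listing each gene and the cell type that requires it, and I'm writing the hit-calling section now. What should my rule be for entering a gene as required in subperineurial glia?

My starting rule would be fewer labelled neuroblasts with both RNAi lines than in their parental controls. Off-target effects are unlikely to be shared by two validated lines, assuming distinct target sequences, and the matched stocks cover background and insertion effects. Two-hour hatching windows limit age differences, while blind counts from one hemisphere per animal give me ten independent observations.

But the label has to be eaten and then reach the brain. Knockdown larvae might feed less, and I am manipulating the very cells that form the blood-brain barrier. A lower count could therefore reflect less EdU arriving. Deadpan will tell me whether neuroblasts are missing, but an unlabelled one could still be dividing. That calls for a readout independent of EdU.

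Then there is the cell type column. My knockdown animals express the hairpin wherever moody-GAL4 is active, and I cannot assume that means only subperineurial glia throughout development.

Would any of my controls expose knockdown in a second cell type? Both hairpins would agree and both parents would look normal, so they would not. Another driver would help only if I knew its pattern at this age too. I have to look.

No argument could tell me what I will find. The experimental evidence on this driver, though limited, indicates that at 24 hours it labels most subperineurial glia and also nearly half of the neuropil glia in the brain. To check my stock, I will cross it to UAS-histone-RFP, rear larvae exactly as for the screen, and stain for Repo. In whole hemispheres I will classify glial nuclei by position as surface, cortex or neuropil, and count the labelled share of each.

A hit will need both hairpins to lower the count against both parental controls, allowing for twelve genes tested, with neuroblasts still present and phospho-histone H3 confirming reduced division. I will enter it as required in moody-GAL4-expressing cells and name every substantially labelled population. I will narrow that to subperineurial glia only if the defect persists with a driver or GAL80 combination that I have verified spares the other populations at this stage.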